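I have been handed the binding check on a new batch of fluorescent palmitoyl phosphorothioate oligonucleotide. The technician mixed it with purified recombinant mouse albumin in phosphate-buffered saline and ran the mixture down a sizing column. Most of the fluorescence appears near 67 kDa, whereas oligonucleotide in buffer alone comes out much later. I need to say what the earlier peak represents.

Elution position cannot distinguish carriers of similar size. In plasma that would worry me, because the backbone binds proteins such as histidine-rich glycoprotein tightly, and they could hold the probe at 60–80 kDa even without albumin. I would then rank every carrier by concentration divided by Kd.

But this tube contains just one protein, and it is recombinant, so no other plasma protein came along with it. The buffer run shows that the probe does not elute there by itself. I will integrate the peak and report it as albumin-bound oligonucleotide.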